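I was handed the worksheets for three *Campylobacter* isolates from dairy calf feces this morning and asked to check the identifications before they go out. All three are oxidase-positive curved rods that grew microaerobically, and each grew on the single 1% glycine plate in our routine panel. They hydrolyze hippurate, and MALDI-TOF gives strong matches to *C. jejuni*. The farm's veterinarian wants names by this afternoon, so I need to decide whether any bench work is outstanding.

Does that single glycine plate matter? It would if these were *C. fetus* and I were using it to choose a subspecies. Because *venerealis* can grow at up to 1.1%, I would need several concentrations and growth above that figure to call one subsp. *fetus*. But the spectra and hippurate results identify *C. jejuni*, so that distinction never arises. Growth at 1% is ordinary for this species, and the identification does not depend on it. I will report all three as *C. jejuni* without further plates.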